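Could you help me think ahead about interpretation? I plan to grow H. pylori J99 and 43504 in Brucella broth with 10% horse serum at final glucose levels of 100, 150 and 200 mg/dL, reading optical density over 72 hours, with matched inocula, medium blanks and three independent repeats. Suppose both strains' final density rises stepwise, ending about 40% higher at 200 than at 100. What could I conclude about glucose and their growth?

Following the glucose from the bottle, the first thing to check is the baseline. Standard Brucella broth already contains about 100 mg/dL, and serum adds a little. Provided your final levels include this, you are comparing roughly 5.6, 8.3 and 11.1 mM. H. pylori favours amino acids, but it can metabolise glucose through the Entner-Doudoroff pathway, so a gain in biomass is plausible.

Glucose left in solution raises osmolality, which could itself affect growth. However, your whole range adds only about 6 mOsm/kg to a medium of roughly 300 or more. A change of about 2% is very unlikely to produce 40% more growth, so I wouldn't require an osmotic control.

The last step, from cells to optical density, is looser. Cells stuck to the vessel or in a surface film escape the reading, while coccoid and dead cells still scatter light. To explain your result, these fractions would have to shift substantially and stepwise with glucose in both strains. That seems less likely than extra growth, particularly if the curves separate before the plateau. Inspecting the vessels, checking morphology and plating a late-growth sample would cover it.

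You could conclude that raising glucose from 100 to 200 mg/dL increases the final culture density of both strains in a dose-dependent way in this medium, most likely through greater biomass. Faster growth would need support from the exponential slopes, and 40% more viable cells would need colony counts. The result would not establish that glucose was the limiting fuel, or that hyperglycaemia increases gastric colonisation.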